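Can perfect counting give a wrong answer? A retina dissected for microscopy loses some of its edge, where cells are sparse. The remainder looks denser than the whole was, so microscopists compare only a region preserved in every specimen.

In long migration assays, cells crawl through a membrane and are counted on its underside. Some drop into the well below, and a treatment that loosens their grip can seem to block migration. Both counts follow a step that sheds something distinctive.

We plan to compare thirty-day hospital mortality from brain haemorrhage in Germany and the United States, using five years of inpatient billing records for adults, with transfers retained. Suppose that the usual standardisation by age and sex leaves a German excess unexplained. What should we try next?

These records are also what remains after a selection, and whoever it removes may be atypical. Admission is the dissection, and patients who die before it are the fallen cells. Their absence would flatter American hospitals. This happens in heart attack data, but for haemorrhage it is a suspicion.

Billing rules decide whether an early death becomes an inpatient case. Germany normally bills it that way, while American hospitals may bill an outpatient visit. Tabulate deaths by day of stay, looking for an American shortfall on arrival day. If it appears, add American emergency deaths with haemorrhage listed first to both deaths and cases. Lacking those records, remove all same-day stays, survivors included, in both countries.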